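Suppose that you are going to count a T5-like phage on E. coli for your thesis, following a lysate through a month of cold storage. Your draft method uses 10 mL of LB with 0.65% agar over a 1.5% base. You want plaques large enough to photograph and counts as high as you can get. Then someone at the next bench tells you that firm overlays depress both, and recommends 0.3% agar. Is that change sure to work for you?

Yes. You have the very combination this advice applies to: a T5-like phage, E. coli and a thick overlay. Expect two to four times the titer, and plaques three to four times as wide. Thinning the gel lets phage diffuse more freely, so the plaques grow larger. Why you also count more is less clear; perhaps more infections succeed, or perhaps specks you would have missed become visible.

Now, don't try to go one better with agarose. At these low percentages you would give up half the width or more, most likely because it makes a stiffer gel, and you would lose around a third of your plaques.

Here is what you do. Weigh out 3 g of agar for a liter of LB. With the melted overlay at 47 °C, add 200 μL of bacteria and 100 μL of diluted phage to your 10 mL. Pour, wait 30 minutes at 20 °C, and grow overnight at 37 °C. Switch to 0.3% agar before your first time point, and stay with it all month.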